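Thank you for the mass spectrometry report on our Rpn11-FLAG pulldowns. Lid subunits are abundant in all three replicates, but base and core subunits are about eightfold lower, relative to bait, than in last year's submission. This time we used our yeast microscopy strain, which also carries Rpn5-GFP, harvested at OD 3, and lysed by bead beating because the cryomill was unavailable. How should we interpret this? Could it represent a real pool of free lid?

My best bet is that the lid separated from the base during preparation, so I would not yet interpret this as a free pool in cells. Three replicates show that the result is reproducible, but all share the changes in strain and lysis.

Bead beating is the first suspect, because heating and foaming can disrupt proteasomes, especially if ATP runs low. Return to cryogenic lysis, for which a mortar and pestle under liquid nitrogen will do. Use 50 mM Tris at pH 7.5, 5 mM magnesium chloride, 2 mM fresh ATP, 10% glycerol and no more than 100 mM NaCl, including in the washes. If you must use beads, alternate 20 to 30 second bursts with at least a minute on ice.

Rpn5-GFP is a close second. A bulky tag in a lid already carrying FLAG could weaken attachment to the base or impair assembly, even if each tag is harmless alone. That could produce real free lid, but as a peculiarity of this strain. Compare it with untagged and both single-tagged strains in the same background. Poor growth at 37 °C or accumulation of ubiquitin conjugates would support a defect.

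Culture density is less likely. Proteasomes do disassemble in stationary phase, but mainly into regulatory particle and core, which would not explain losing the base. Still, match last year's harvest OD.

To distinguish these, grow last year's strain alongside the microscopy strain and lyse each both ways. Run fresh extracts on a 3.5 to 4% native gel with ATP and magnesium, then blot for FLAG. Also blot small pulldowns and their inputs for an Rpt subunit and a core subunit. Loss that follows the method implicates lysis, loss that follows the strain implicates the GFP tag or the tag pair, and loss only in the bead-beaten microscopy strain means that tagging makes the complex fragile. If the tags contribute, use Rpn11-FLAG alone for pulldowns.

If substantial free lid persists in the original strain after cryogenic lysis, a biological pool becomes worth testing by crosslinking cells before breakage. I would hold off on further mass spectrometry until you have those blots.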